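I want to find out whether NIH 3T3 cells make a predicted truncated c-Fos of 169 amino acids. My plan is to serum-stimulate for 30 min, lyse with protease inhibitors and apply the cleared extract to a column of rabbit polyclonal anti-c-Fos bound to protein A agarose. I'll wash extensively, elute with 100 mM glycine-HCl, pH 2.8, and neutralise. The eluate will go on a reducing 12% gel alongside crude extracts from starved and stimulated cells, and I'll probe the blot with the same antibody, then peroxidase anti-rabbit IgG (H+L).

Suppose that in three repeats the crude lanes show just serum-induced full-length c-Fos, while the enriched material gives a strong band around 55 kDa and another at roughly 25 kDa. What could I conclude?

Let's follow an antibody molecule on the column. It is held by protein A, with no crosslinking described. It captures c-Fos and stays put through the washes, but pH 2.8 glycine breaks its grip on protein A as well as on the antigen, so it leaves in our eluate. Neutralising doesn't remove it. In reducing sample buffer it separates into heavy chains of about 50–55 kDa and light chains of about 25 kDa. On the blot, our anti-rabbit H+L secondary recognises both directly.

Would there be enough to matter? We probably loaded micrograms or more of IgG, much of which will elute, and nanograms are detectable. That should overwhelm the captured c-Fos in every repeat. The crude lanes contain no rabbit IgG, so they would lack these bands.

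Now let's follow a real truncated c-Fos. At 169 residues it weighs roughly 19 kDa and could migrate somewhat higher, close to the light chain. It might be too scarce to see in crude extract and appear only after enrichment, but we couldn't distinguish it here. Full-length c-Fos is similarly obscured by the heavy chain.

We can conclude that serum induces full-length c-Fos, but the truncated form is neither shown nor excluded. The 25 kDa band is most likely light chain, and the 55 kDa band is probably largely heavy chain. We should run a buffer-only column eluate and a secondary-only blot, expecting both bands to persist. Then we can crosslink the antibody, pre-elute the column and detect with a directly labelled anti-c-Fos that recognises the retained region, comparing starved and stimulated eluates.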